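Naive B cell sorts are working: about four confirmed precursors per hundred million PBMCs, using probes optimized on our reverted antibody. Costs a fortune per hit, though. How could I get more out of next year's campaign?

I'd first check whether your probes are missing precursors. Probes optimized on one reverted antibody can favor its particular junction, which usually retains features of the mature antibody. Test your confirmed naive antibodies against existing probe variants, then pilot the broadest two or three against your current probe on a split sample. Include candidates from repertoire data if possible, since your hits already passed through the old probe's filter.

If binding depends on HCDR3, also search unexposed repertoires for your D-J junction with any ambiguous position as a wildcard. The most common residue across donors and clonotypes may be neither the mature nor the D-encoded one. Put it in your reverted antibody and retune the probes if binding drops. This may not raise yield, so check in the pilot.

For savings, enrich B cells by negative selection, then consider magnetic enrichment of probe binders to cut sorter time. Measure losses by spiking in a few hundred labeled cells bearing a modest-affinity precursor BCR. Keep two probe colors and an epitope knockout, and sequence before expressing anything. Higher-valency probes can recover weak binders, though background rises too.

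Buy leukopaks from recallable donors, and genotype first if your antibody class depends on particular alleles. Plates usually make sense for a few hundred sorted cells, while pooled, hashed droplet runs become attractive in the thousands.

If broader probes find nothing extra and spike recovery is good, four per hundred million may be near the true frequency. In that case, use bulk heavy-chain sequencing to survey candidates across donors, and reserve sorting for native pairs and proof of binding.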